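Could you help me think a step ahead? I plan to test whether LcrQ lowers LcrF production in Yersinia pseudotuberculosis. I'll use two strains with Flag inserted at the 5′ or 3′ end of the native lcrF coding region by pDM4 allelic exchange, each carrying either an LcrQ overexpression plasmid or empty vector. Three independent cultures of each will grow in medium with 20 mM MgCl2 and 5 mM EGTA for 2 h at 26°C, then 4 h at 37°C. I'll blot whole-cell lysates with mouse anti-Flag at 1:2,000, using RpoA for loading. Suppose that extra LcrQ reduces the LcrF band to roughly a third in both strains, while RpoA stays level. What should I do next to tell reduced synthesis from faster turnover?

A band reflects synthesis minus losses, so our natural move is to stop translation and watch LcrF disappear. That method is best established in drug-sensitive, steadily growing bacteria, and we should check how well ours fit.

First, will translation stop? pDM4 carries chloramphenicol resistance, but completed allelic exchange removes the backbone. Chloramphenicol should therefore work unless the expression plasmid also confers resistance, in which case we use another translation inhibitor.

Second, our cells aren't in steady growth. Calcium depletion at 37°C restricts Yersinia growth, and extra LcrQ can relieve that restriction, diluting LcrF faster. As a rough illustration, with equal synthesis per unit biomass and perfectly stable LcrF, doubling times of 1.5 and 4 hours would give about a 1.6-fold difference after four hours. Any degradation shrinks that gap. Level RpoA wouldn't reveal dilution, but it is unlikely to explain the whole threefold drop, and growth curves let us account for it.

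Could the tag be responsible? A terminal Flag can alter translation initiation or mask a degradation signal, but the same drop with either end tagged makes that explanation unlikely.

So we run the translation shutoff chase next, comparing LcrQ and vector cultures in the same medium at 37°C and recording optical density beforehand. We sample at about 0, 5, 10, 20, 40, 60 and 120 minutes, quantify Flag within the linear range, and normalise each series to its own starting value. If turnover explains the drop, we expect a half-life around a third of the control's or shorter. If the curves match, or both stay flat, and dilution falls short, we infer reduced synthesis. A brief labelled methionine pulse with Flag immunoprecipitation can confirm that directly, and lcrF RT-qPCR then helps separate less message from poorer translation.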